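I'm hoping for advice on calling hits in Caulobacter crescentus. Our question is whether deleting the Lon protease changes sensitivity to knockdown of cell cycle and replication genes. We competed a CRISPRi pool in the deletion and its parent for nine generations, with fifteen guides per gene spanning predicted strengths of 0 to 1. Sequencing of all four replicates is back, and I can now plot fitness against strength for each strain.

These curves arise because stronger guides slow growth more, until depletion reaches a floor. Highly sensitive genes reach it almost immediately. If losing Lon sensitizes them further, only their weakest guides register the change, and the area between the curves stays small.

Therefore, alongside area, compute deletion minus parent in fitted fitness at strength zero, letting each fit start below zero. Obtain replicate-aware 95% intervals for both scores, and nominate genes when either excludes zero. After correcting across both sets of tests, report the merged list. Confirm that several weak guides support each intercept hit.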